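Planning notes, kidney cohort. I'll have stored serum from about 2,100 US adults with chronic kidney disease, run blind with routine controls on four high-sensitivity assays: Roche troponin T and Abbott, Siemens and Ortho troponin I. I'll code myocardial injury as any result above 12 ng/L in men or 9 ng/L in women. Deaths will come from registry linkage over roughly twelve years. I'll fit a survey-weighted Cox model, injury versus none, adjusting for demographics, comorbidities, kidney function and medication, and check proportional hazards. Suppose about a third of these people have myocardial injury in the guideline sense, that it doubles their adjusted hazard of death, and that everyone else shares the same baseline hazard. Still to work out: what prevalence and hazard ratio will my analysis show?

Your coding needs to pick out the same people as the guideline definition, which uses each assay's own 99th percentile. Troponin assays share units but not a common scale. Your 12 and 9 ng/L limits fit the Ortho assay, whereas the approximate male and female limits are 22 and 14 for Roche, 35 and 17 for Abbott, and 55 and 35 to 40 for Siemens. You would therefore count many results within the reference range on three assays as injury. Because any one positive suffices, these errors accumulate, and blinding and routine controls won't reveal them.

The effect should be large. In older people with kidney disease, troponin T commonly lies between your cutoff and its proper limit, and Abbott and Siemens will add further positives. You should capture virtually all of the true third, but could plausibly also label a third to a half of everyone else as injured. The exact fraction depends on your distributions.

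Under your assumptions, those extra people have baseline hazard, so they dilute the injury group while the comparison group stays at baseline. If 60% of the cohort is coded positive, only about 33 of every 60 positives have doubled hazard, giving a ratio of roughly (33 × 2 + 27)/60, or 1.55. Earlier deaths among the truly injured will pull that down slightly over follow-up. Survey weights and adjustment for kidney function won't repair the misclassification.

As rough estimates, expect a prevalence of 55 to 65% and a hazard ratio near 1.5, instead of 33% and 2. Apply each assay's own sex-specific 99th percentile, checked against its package insert, before combining the results, and report each assay separately too. With that coding matching your definition of injury, you should recover about a third and a doubled hazard.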